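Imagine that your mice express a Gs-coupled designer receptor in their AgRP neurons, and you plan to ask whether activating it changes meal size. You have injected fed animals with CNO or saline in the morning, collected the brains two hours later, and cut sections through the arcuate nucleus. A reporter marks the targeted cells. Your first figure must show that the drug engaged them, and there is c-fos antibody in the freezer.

Build that figure on phosphorylated CREB. In these cells, Gs can phosphorylate CREB and promote eating for days without detectable c-fos, whereas Gq induces c-fos without detectably raising phospho-CREB. Your freezer antibody could make success look like failure. Score the percentage of reporter cells with phospho-CREB in each mouse, and compare treatments. For 80% power, allow about 16(σ/Δ)² + 1 mice per group, where Δ is your pilot's phospho-CREB difference and σ is the standard deviation between mice. The evidence is still slim, so stain for both markers, but never reject an animal for missing c-fos.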